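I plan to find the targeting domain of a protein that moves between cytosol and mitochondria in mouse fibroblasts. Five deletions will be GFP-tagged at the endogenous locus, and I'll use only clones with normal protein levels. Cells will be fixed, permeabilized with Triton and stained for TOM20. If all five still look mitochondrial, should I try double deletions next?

Overexpression would be most people's worry, but your choice of clones takes care of that. I am more interested in your judging location only after chemical processing, which can keep some components and strip or rearrange others. X-ray work on muscle offers a warning: resin embedding can inexplicably abolish collagen's signal while the filament signal survives.

In your cells, the casualty would probably be the soluble pool. A deletion with very little bound protein could then look mitochondrial, sending you after a redundancy that doesn't exist. Even a dispersed mutant wouldn't validate the assay, and processing can wipe out true localization too. Labs have had mixed results, so treat this as a possibility to test.

Before cloning anything else, image your existing lines alive at 37°C with a mitochondrial dye, capturing dim cytosol without saturation. Draw masks from the dye alone, subtract background, and divide mitochondrial GFP by whole-cell GFP for 20–30 cells per line. Compare with fixed samples, but call domains required or dispensable from their live shares relative to wild type.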